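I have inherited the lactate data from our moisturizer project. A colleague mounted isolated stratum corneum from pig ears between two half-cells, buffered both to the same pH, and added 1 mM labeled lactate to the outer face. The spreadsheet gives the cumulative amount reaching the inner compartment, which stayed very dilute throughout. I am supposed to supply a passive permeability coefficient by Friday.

Could anything be carrying this lactate across? In living gut I would worry, since a carrier working at its ceiling can still outpace diffusion, and I would reverse the gradient to see whether the fluxes matched. But isolated stratum corneum consists of dead, cornified cells embedded in lipid. It has no active transport, so the inward measurement is enough.

I will fit the straight portion after the lag, divide its slope by the exposed area and the donor concentration, and report that as passive permeability at the tested pH.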